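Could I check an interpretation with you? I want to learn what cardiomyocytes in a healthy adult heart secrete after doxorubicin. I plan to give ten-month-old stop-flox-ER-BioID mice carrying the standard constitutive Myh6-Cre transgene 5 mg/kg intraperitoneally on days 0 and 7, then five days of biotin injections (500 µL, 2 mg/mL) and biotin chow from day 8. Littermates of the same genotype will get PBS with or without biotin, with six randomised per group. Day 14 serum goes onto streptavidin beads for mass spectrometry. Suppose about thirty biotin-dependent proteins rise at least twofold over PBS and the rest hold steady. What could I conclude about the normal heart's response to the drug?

Let's start with what each comparison gives us. PBS with and without biotin tells us which proteins depend on labelling, and doxorubicin against PBS plus biotin tells us what the drug changes. Every mouse carries Myh6-Cre and the ligase, though, so neither comparison tells us whether we started with a healthy heart.

Could the transgenes matter enough? An ER-retained ligase with a brief biotin pulse is probably a modest burden. Cre is more serious, because the standard Myh6-Cre line expresses it strongly throughout life and develops age-dependent cardiotoxicity even without a floxed target. In young adults we might accept that, but by ten months we should expect DNA damage, fibrosis and declining function, often with dilated cardiomyopathy and deaths around this age.

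Now we add doxorubicin, which also damages DNA and stresses mitochondria. Matching genotypes cannot cancel an interaction between those injuries. Some of our thirty proteins may rise because a compromised heart is tipping into failure, while others may hold steady because they were already elevated. We could also lose the sickest animals before day 14.

So we could conclude that about thirty labelled, presumably cardiomyocyte-derived proteins rise in serum after doxorubicin in aged Myh6-Cre mice with probable existing cardiomyopathy. We couldn't call that the normal heart's response, or say that the steady proteins are unresponsive. For that question, let's use mice of about two to three months, or switch on the reporter with a titrated dose of cardiac AAV9-Cre or briefly induced Cre followed by recovery. We should confirm normal baseline echoes and Nppa/Nppb against Cre-negative littermates, then check the leading hits in doxorubicin-treated wild types.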